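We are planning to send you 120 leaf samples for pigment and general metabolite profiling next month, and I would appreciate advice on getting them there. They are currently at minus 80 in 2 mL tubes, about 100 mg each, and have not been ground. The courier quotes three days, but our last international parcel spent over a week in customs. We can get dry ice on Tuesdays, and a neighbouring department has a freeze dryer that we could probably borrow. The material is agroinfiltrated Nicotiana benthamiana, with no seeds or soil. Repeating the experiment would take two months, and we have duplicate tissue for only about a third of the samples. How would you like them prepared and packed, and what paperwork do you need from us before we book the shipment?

Please freeze-dry them and ship at ambient temperature, since dry ice is unlikely to outlast a week in customs without topping up. Dried tissue suits most pigment and general profiling, but tell us first if you need volatiles or very labile metabolites, or if carotenoids are the priority. Those are better sent frozen with a courier that replenishes dry ice.

1. Trial the dryer on spare leaf. Load samples still frozen, with pierced lids, and dry for about 48 hours away from light, spreading treatments across any separate runs.
2. Leave them unground, fit intact caps immediately, and seal the labelled tubes in boxes inside foil bags with silica gel. Include three empty tubes processed alongside as blanks.
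3. Keep the duplicates at minus 80. Send two parcels early in the week, with treatments balanced between them, dispatching the second once the first arrives.
4. Email a sample sheet with IDs, constructs, controls, harvest dates, weights and target compounds, plus a draft customs invoice describing dried, non-viable Nicotiana benthamiana leaves for laboratory analysis, without seeds or soil.

Please wait to book until we've confirmed in writing whether an import permit, phytosanitary certificate or GM documentation is needed. For that, send us the country of origin and Agrobacterium strain, because freeze-drying does not reliably kill the bacteria and an agreed inactivation step may be necessary.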